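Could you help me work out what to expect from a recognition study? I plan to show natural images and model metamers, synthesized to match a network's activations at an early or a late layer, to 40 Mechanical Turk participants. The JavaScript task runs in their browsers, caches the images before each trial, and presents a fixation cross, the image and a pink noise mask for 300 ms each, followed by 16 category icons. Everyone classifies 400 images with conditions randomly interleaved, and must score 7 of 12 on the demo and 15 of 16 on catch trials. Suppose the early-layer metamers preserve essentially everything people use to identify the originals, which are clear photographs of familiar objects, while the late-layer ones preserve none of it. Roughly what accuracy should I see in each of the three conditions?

As rough estimates, expect about 85 to 95% correct for natural images, about the same for early-layer metamers, and about 6% for late-layer metamers, which is chance with 16 choices.

Clear photographs of familiar objects are easy to categorize in 300 ms, even when a mask follows. The shortfall from 100% will come mostly from lapses, misclicks and confusions between similar categories. If early-layer metamers keep essentially all the information people use, they should land within a few points of the originals. If late-layer metamers keep none, participants can only guess. They may favour particular icons, but with equally frequent categories, guessing still averages 1 in 16, or 6.25%.

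Browser presentation is less controlled than a laboratory display, but it would have to cut viewing time drastically, or affect one condition selectively, to alter this pattern. Caching removes download delays, and an error of a frame or two is only about 17 to 33 ms out of 300. Interleaving also means that each person's screen and attention affect all three conditions alike, while your screening removes most people who click at random.

With an even split, each participant contributes about 133 trials per condition. Individual late-layer scores should therefore fall mostly between 2 and 10%, and if most of the 40 pass screening, the group mean should lie within about one percentage point of chance.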